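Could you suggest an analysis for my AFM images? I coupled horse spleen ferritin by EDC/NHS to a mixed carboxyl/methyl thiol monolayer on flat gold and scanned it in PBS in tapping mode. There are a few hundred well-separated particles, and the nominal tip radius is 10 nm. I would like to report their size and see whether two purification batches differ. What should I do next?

Most people would simply measure particle heights on the existing surface, and here that is right.

This coupling surface becomes a concern with exosomes and other soft, membrane-bound particles. It can flatten them and may rupture or selectively capture them, leaving undersized results that no volume formula fixes. For those, poly-L-lysine/glutaraldehyde on mica is the better starting point. Ferritin, however, is a rigid protein shell with no membrane to spread or burst, so its height should depend little on that choice. Keep your gold.

Level each image with the particles masked out. For about 100 isolated particles per batch, subtract the local background from the peak height. Use the same gentle imaging force throughout, and compare the medians and spreads, ideally across several mounts per batch. Expect heights near the known diameter of about 12 nm, or slightly below it.

Report height as your size measure. The tip radius is comparable to the protein's height, so widths will be greatly inflated and a simple correction meant for much taller particles will not apply. Count obvious clumps separately.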